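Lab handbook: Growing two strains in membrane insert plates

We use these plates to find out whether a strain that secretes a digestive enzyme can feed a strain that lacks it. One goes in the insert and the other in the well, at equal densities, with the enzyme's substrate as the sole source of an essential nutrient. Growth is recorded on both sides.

Put producers in the larger compartment to show feeding.

1. Calculate the non-producers' share of all cells (density times volume), because they drain nutrients across the membrane. With fourfold different volumes, swapping sides turns 20% into 80%, which can stop both strains growing in Bacillus on protein.
2. Vary ratio and substrate concentration in one layout, because labs' results differ across organisms, and some mixtures outyield pure producers.
3. Follow every mixture to its plateau, because slow ones may catch up.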